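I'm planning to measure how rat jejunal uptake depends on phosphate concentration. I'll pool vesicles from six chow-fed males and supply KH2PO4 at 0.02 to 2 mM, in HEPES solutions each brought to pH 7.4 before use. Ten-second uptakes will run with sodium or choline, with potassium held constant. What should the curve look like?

**Best answer:** Increasing a salt can increase more than the ion of interest, and the passenger's effects then get misassigned. In feeding experiments, dihydrogen phosphate acidifies food despite sodium controls, which may explain a paradoxical rise in intestinal uptake. Reports conflict, so those experiments need checking with pH-matched blends of monobasic and dibasic salts.

For that to happen, acidity has to vary with the phosphate dose. Your doses go into solutions that all finish at pH 7.4. At a fixed pH, the proportions of the phosphate forms are the same whichever salt you weighed out.

Use KH2PO4 as planned. Subtract uptake in choline from uptake in sodium at each concentration. Expect the difference to rise steeply and then level off as the carriers saturate, and fit a Michaelis-Menten curve for apparent affinity and maximum rate.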